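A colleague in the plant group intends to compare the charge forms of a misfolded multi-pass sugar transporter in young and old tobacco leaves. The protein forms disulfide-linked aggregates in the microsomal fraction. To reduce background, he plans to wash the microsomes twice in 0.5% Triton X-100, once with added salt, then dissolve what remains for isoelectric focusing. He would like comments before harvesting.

The detergent step needs checking before he commits his leaves. For certain overexpressed single-pass proteins in Saccharomyces cerevisiae, washing in 1% Triton with a high-salt round makes disulfide-linked aggregates larger and resistant to reducing focusing buffer. The target ends up in the discarded pellet, although it dissolves nearly completely from unwashed membranes. Whether this extends to a multi-pass protein in plants at half that concentration is unknown, and none of those differences justifies assuming he is safe.

He can choose his preparation as follows.

1. Make one batch of microsomes, reserve an input sample, and divide the rest into three equal parts.
2. Leave the first unwashed. Wash the second as planned. Give the third identical washes, salt included, but without Triton, so that the detergent's contribution can be separated from handling. Keep all wash supernatants.
3. Extract each part in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. The reductant must be present to undo the disulfide links.
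4. Spin at 16,000 × g and 20°C for 45 minutes, and separate extracts from pellets.
5. Put equal proportions of input, washes, extracts and pellets into reducing SDS buffer and immunoblot for the transporter. Loading equal protein masses would distort the accounting.

If none of the extracts contains most of the starting transporter, the comparison cannot settle the matter. He should then try 4% SDS or 6 M guanidine hydrochloride with reductant, for analysis other than direct focusing.

If all three extracts contain most of it, he should keep his washes and benefit from the cleaner background.

If Triton shifts transporter into the pellet or the washes, he should remove it from the protocol. Any necessary rinse can use 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF. Otherwise, he should put fresh microsomes straight into the complete reducing buffer.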